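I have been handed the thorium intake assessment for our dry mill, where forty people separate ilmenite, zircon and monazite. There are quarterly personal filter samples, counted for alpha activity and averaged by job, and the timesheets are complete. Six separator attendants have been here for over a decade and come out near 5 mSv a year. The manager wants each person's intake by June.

Ordinarily I would multiply group concentration by hours and breathing rate, but that can understate intake severalfold. I must verify coarse-dust sampling efficiency, similarity within jobs and actual exertion. My six attendants also need an independent check through repeated 24-hour urine ICP-MS, provided the predicted signal clears detection limits and dietary background. I will subtract unexposed controls' excretion, then divide by the ICRP Type S prediction for 1 Bq/day over each attendant's service. That gives Bq/day to compare with air estimates for those years. Persistent gaps mean investigating and reassessing individually.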